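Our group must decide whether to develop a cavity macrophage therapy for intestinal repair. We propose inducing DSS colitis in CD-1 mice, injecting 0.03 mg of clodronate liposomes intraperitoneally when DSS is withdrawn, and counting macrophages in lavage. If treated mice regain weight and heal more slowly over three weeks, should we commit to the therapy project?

Ordinarily lavage validates depletion, but it samples one compartment, while healing can reflect every compartment affected. In C57BL/6 mice, 0.0625 mg also removes most Kupffer cells. Roughly halving that in colitic CD-1 mice may or may not spare them.

It follows that you must count total and TIM4-positive macrophages in lavage, liver and omentum at 24 hours, in four colitic mice given liposomes and four given PBS. Restain after refilling, since TIM4-negative replacements, wherever they originate, conceal liver losses in the totals. Commit to the therapy only once an independent test connects healing to cavity cells.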